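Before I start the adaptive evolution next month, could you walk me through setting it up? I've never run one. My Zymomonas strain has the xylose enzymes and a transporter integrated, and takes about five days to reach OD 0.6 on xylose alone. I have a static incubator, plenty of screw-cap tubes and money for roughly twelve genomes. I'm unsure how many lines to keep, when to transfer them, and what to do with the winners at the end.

I'd run six independent lines by serial transfer for 100 to 200 generations, allowing three to five months.

- Start each from a separate colony and freeze the ancestor.
- Use 10 mL of medium containing 10 g/L yeast extract, 2 g/L potassium dihydrogen phosphate and 20 to 50 g/L xylose, static at 30 °C. Leave the caps slightly loose to vent CO2.
- Transfer while cells are still growing, initially at OD 0.4 to 0.5, diluting to 0.05. Mix first, or you'll select on settling. As growth improves, move to 1:50 or 1:100, about six generations per transfer.
- Every five transfers, freeze samples in 20% glycerol at minus 80 °C and streak for contamination. Carry a blank, and keep the previous tube as a backup.
- If a line stalls, add 1 to 2 g/L glucose for a few transfers, then withdraw it.

Once growth rates plateau, streak each line and compare about five colonies with the ancestor for growth, xylose consumption and ethanol yield. Passage them on glucose first to confirm the gain is inherited, and test mixed sugars too.

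Spend your genomes on the ancestor, the best clone from each line, and second clones from the top five. Genes mutated in several lines are your best candidates, and read depth will reveal any amplification of the xylose genes. Include your cassette in the reference sequence, since an introduced component, even a transporter, can hinder growth. That varies between hosts, but repeated stops or frameshifts in one gene are a reason to test a version without it. Confirm the leading mutations by rebuilding them in the ancestor.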